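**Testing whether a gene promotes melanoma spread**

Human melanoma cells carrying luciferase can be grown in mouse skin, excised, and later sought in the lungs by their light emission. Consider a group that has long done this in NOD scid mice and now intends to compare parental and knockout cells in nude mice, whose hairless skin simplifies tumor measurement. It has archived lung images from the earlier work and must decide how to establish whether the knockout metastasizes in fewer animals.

The usual first move is to calculate group sizes from the archived images. Yet another host may develop metastases equally often while keeping them below the camera's threshold, leaving both groups blank regardless of their size. Plan on histology instead. In about ten new-strain mice bearing parental tumors, resect at the accustomed volume, then image and step-section every lung. Power the main comparison on the incidence seen microscopically, and score it likewise. Support comes from Ewing sarcoma and varies among laboratories, so check what proportion of the pilot's tumor-bearing lungs imaging detects.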